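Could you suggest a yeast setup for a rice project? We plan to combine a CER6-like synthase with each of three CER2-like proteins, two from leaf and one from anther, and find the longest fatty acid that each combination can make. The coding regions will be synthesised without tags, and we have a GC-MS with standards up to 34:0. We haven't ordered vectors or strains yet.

You are asking for a maximum, and measuring it outside the organism that the proteins come from. Such a measurement shows how far they go in that particular culture. They may go further in another, and nothing in the first chromatogram will tell you so.

Your rice combinations could therefore each be assigned too short a product. I can't say that they will be, since Arabidopsis pairs do well with ordinary galactose induction. But maize pairs lose an entire elongation cycle that way: GAL1 for 48 hours gives larger amounts of the existing chains, ending at 28:0, whereas constitutive GPD on glucose for 72 hours gives 30:0. Nobody knows which of the three differences matters.

So treat any maximum as dependent on the expression regime until you have varied it. Order high-copy GPD vectors and two wild-type diploid strains, and begin with 72 hours at 30°C in selective glucose medium. Include empty vector and each gene alone, and dilute your standards to confirm that traces are visible. For any combination that gets no further than its controls, compare both regimes in both strains before naming its longest product.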